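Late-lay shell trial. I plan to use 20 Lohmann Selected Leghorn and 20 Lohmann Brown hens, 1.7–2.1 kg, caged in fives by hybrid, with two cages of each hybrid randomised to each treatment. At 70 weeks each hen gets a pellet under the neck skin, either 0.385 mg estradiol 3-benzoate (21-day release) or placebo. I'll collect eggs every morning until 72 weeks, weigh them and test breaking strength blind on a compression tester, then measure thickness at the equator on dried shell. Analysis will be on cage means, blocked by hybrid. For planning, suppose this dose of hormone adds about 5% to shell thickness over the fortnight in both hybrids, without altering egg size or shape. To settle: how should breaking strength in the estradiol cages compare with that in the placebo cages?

An egg under compression fails when a crack starts beneath the loading plate. The force required depends mainly on shell thickness, curvature and the quality of the shell material. With egg size and shape unchanged, curvature drops out of the comparison. Breaking force typically rises somewhere between directly with thickness and with its square, so a 5% thicker shell should bear roughly 5–10% more load. If placebo eggs break at about 35 N, as an illustrative late-lay figure, estradiol eggs would break at about 37–39 N.

Extra thickness could fail to add strength if it were porous or poorly bonded, but the material would have to weaken enough to cancel that whole gain, and nothing here points that way. Baseline differences between white and brown hens are handled by blocking, and blind testing protects the comparison.

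The main limit is precision. Individual eggs often vary in strength by roughly 15–20%, and although each cage should supply around 50–60 eggs, differences between hens will remain in the cage means. With four cages per treatment, a real gain of this size could miss statistical significance, so I will report the difference with its confidence interval. The first day or two of eggs will also show little effect.

Breaking strength should be higher in the estradiol cages than in the placebo cages, by roughly 5–10%, in both hybrids.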